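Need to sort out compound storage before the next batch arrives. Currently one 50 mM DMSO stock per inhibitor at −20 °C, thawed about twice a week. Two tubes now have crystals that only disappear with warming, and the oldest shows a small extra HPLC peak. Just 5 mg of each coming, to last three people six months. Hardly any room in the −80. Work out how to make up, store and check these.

Make 10 mM stocks in anhydrous DMSO and keep single-use aliquots at −20 °C. The crystals suggest 50 mM is too near the solubility limit, worsened by water absorbed with each opening. The extra peak may be degradation, so retire that stock and replace the two that crystallized.

- Let each vial reach room temperature, spin it down and dissolve directly in it. For 5 mg, the DMSO volume in µL is 500,000 divided by the molecular weight, giving 1 mL at 500 g/mol. Check the batch's salt form and stated solubility first.
- Twice-weekly use means about 52 aliquots, or 156 if everyone thaws separately. To save space, dispense a month's worth at 5 to 10 µL, and divide the rest into five tubes to aliquot monthly.
- Use tightly sealed polypropylene tubes in a dark box with desiccant, in a manual-defrost freezer. Give any −80 °C space to the reserves, starting with the compound showing the extra peak.
- At each use, warm before opening, vortex, check for crystals and discard leftovers.
- Run HPLC when fresh and at three and six months, alongside a DMSO blank. Replace stocks if impurities grow or the main peak reproducibly drops over 5% against a standard.

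If a compound is unstable in solution, request preweighed 1 mg vials and dissolve as needed. A 10 mM stock gives 0.1% DMSO at 10 µM, so consider 20 mM for higher doses where solubility allows.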